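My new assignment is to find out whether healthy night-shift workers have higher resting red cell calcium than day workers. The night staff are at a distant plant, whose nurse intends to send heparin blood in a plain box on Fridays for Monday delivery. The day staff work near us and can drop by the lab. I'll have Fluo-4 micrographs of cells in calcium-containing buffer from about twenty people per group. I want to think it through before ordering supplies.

A quick analysis could blame night work for a weekend in a box. Healthy blood kept at room temperature in heparin or EDTA gains resting Fluo-4 signal within three days, and only my night group would get that treatment. I couldn't even call the gain a calcium leak, since altered dye loading or retention might contribute.

The main fix is to order citrate-phosphate-dextrose-adenine (CPDA) tubes and cold shippers. The nurse should fill each 9 mL tube to its mark and keep the blood whole at 4 ± 1°C. I'll image as early as possible, with 72 hours as the limit, so Tuesday draws would be safer. Day workers' blood gets matching treatment. Chilled heparin also holds the signal, but CPDA limits vesicle shedding best and still works at 22°C if the packs warm up.

At the bench, cells moving from CPDA into calcium-containing buffer often become briefly overloaded with calcium. I'll record a time course and, if there is an overshoot, try reading at one set time after it levels off. I can't count on that remedy, but it's the first one to try.

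Results aren't consistent from lab to lab, and simulated transport doesn't vouch for our carrier, so I need a rehearsal. I'll take CPDA and heparin blood from several volunteers and keep each at 4°C and 22°C for the journey time, shaking now and then. The same volunteers will return for fresh heparin draws, and all samples will share one session with identical loading, equilibration and imaging.

A condition passes if its hemolysis resembles fresh blood and its signal offset, with scatter, is small relative to a worthwhile shift-work effect. That identifies usable handling without explaining the rise.

I'll write cold CPDA into the protocol, replacing it with a passing alternative only if it fails. If everything fails, I'll cut the transit time or image at the plant.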